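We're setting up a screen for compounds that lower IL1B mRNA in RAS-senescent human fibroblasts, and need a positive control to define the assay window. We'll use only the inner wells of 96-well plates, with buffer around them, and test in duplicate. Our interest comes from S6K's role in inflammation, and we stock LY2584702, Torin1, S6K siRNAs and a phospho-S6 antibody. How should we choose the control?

Edge evaporation is the usual headache, but your layout already takes care of it.

Your candidates all touch one pathway, which makes it tempting to treat them as interchangeable and qualify one by a pathway marker. Yet treatments that agree on a marker can differ greatly at another endpoint. LY2584702 would look excellent on your blot and give almost no IL1B window, so you might reject good plates or the entire assay.

S6 phosphorylation is a poor guide to cytokines in these cells. The inhibitor suppresses it while lowering IL1A and IL1B only marginally, and knockdown of either S6 kinase lowers cytokines while leaving it much the same. This has no established explanation.

Start with 25 nM Torin1, refreshed every two days, as the plate control, and use combined S6K1/2 knockdown to confirm that the assay detects S6K dependence. Qualify both on IL1B itself. If LY2584702 goes in, treat it as a test compound and pencil in about 20%, a third of a cycle, which duplicates are unlikely to resolve.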